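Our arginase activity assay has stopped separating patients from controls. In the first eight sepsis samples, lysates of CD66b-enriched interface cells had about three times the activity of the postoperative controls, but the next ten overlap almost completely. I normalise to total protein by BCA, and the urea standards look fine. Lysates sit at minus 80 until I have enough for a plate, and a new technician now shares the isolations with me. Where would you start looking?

I would start with what is in the pellets. Plot activity by operator, storage time and plate to see whether patients fell or controls rose.

1. Isolation differences are likeliest. Red cells add both arginase and protein, while delays and rough handling release neutrophil arginase. Split one blood sample between you, compare pellet colour, cytospins and activity per cell, then standardise timing and red cell lysis.
2. Storage or incomplete activation could reduce activity. Rerun early and recent lysates together at two dilutions, activating with fresh manganese for 10 minutes at 55°C, and keep a pooled control on every plate.
3. Later patients may differ, so compare severity, steroids and sampling day. In sepsis, CD66b selection can also capture CD66b-low monocytic cells, which add protein but little arginase, so check their share by plotting CD66b against CD14 in fresh preparations.

If these check out, the overlap may be real, since surgery also raises arginase.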